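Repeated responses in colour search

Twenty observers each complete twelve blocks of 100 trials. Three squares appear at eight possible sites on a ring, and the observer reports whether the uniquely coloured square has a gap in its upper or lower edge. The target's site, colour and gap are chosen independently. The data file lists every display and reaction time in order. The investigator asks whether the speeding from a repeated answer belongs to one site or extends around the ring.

A table of consecutive trials cannot settle this. The latest response may help only at its own site, while earlier responses help elsewhere.

Before excluding trials, code each lag k from 1 to 8 for response match (R_k = +0.5 or −0.5), colour match and what the current site then held: target, distractor or nothing. Fit all lags in one mixed regression, including response-by-site interactions. Estimate the different-site benefit at lag one and over a prespecified older window, and test the difference. Strict specificity requires both intervals to exclude a meaningful benefit.

Next, replace the response terms with H = Σ R_k × λ^(k−1) × g(d_k), where λ is retention between zero and one and d_k is the distance between targets. Compare complete transfer (g = 1), strict specificity (g = 1 at zero distance, otherwise 0) and graded transfer (g = exp(−d/σ)) by AIC, using maximum likelihood for each observer. Check held-out blocks and predicted lag profiles, because the best-ranked rule can still get the timing wrong. Delayed transfer has little evidence behind it so far, so measure it without presuming it.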